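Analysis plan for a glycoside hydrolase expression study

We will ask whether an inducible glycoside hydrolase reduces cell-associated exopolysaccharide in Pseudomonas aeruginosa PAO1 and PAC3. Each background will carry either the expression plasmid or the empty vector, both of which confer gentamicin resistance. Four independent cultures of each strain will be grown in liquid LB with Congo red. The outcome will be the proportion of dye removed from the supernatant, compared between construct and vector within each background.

Only cultures grown without gentamicin will enter the analysis. Gentamicin precipitates Congo red in LB, and the insoluble dye collects in the cell pellet. Maintaining selection during the assay would therefore make the outcome an inseparable mixture of binding and precipitation. This requirement rests on experience at the bench and not on a controlled comparison, and it applies to every sample and control.

1. Plasmids will be maintained with 50 µg/mL gentamicin during routine culture.

2. Assay cultures will be started in antibiotic-free Lennox LB containing 40 µg/mL Congo red and inducer. Each run will include bacteria-free dye medium and a dye-free wild-type culture of each background.

3. All tubes will stand at 37°C for 3 days without shaking.

4. Cultures will be homogenized by vortexing and pipetting. An aliquot will be diluted and plated with and without gentamicin, and marker retention will be calculated as the selective count divided by the nonselective count.

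5. The remaining material will be centrifuged at 14,000 g for 5 minutes, and the supernatant OD490 will be recorded.

6. Adjusted absorbance will equal the sample reading minus that of the identically processed, dye-free wild type. Percent binding will equal 100 × (bacteria-free medium reading − adjusted absorbance) / bacteria-free medium reading.

Retention will be reported beside each binding value, because cells can shed the plasmid during three unselected days. Unchanged binding in a culture with substantial marker loss will not be taken to show that the hydrolase has no effect. In that event we will first try a shorter assay, with chromosomal integration as the alternative, still omitting the antibiotic.

The primary result for each background will be the mean difference in percent binding between the gentamicin-free hydrolase and empty-vector cultures, with its 95% confidence interval.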